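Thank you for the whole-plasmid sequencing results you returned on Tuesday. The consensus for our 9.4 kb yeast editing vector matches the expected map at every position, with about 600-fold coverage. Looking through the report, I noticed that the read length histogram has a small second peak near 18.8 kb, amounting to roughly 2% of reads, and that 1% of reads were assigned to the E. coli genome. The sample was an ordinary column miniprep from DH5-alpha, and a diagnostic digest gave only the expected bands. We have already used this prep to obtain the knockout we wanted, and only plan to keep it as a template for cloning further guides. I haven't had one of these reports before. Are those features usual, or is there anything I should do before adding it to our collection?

Both features are usual for a column miniprep, and your plasmid is fine to add to the collection as it is.

The 18.8 kb peak is twice the plasmid length, so it most likely represents dimers, two copies joined in one circle. Small amounts occur even in recA strains such as DH5-alpha. A dimer gives the same restriction fragments as a monomer, which fits your digest, and 2% won't interfere with guide cloning.

The 1% of E. coli reads is ordinary carryover of chromosomal DNA sheared during lysis. It is low and needs no cleanup.

With a fully matching consensus at 600-fold coverage and a successful knockout, there is no reason to retransform or resequence. I would just do the routine housekeeping:

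1. Store the DNA at −20 °C, with a separate working aliquot for cloning.
2. Keep a stock of the same DH5-alpha clone in 15 to 25% glycerol at −80 °C, if you still have it.
3. File the consensus and report with the annotated map, noting which prep was sequenced.

When you make new guide constructs, sequence across each insert, or sequence the whole plasmid if you amplified the backbone by PCR. If you use PCR, about 1 ng of template and a DpnI digest afterwards will keep colonies carrying the original guide to a minimum.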